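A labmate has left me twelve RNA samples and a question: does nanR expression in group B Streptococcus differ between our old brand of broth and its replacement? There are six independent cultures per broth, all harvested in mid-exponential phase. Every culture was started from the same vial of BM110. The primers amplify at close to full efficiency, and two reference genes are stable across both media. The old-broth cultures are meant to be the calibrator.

A hasty result would misstate the baseline if it took BM110 to represent CC17 isolates generally. Most of those carry the restriction-modification system SagCOH1II, whose methylation raises nanR, while the easily transformed BM110 lacks it and reads low. That bias needs a reference and test samples that differ in their active systems.

Here, all twelve cultures came from one vial. Both sides of the comparison have the same systems, so the proposed calibrator is right and there is nothing to screen.

I will run the ordinary analysis, with no-template and no-reverse-transcriptase controls and both broths on the same plate. For each culture, I will average the technical wells and subtract the mean reference-gene Cq from the nanR Cq to get ΔCq. Subtracting the old-broth mean from the new-broth mean gives ΔΔCq, and the fold change is 2^(−ΔΔCq). I will calculate the confidence interval on the ΔCq scale, with six cultures per group, and report the result as the effect of broth on BM110.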